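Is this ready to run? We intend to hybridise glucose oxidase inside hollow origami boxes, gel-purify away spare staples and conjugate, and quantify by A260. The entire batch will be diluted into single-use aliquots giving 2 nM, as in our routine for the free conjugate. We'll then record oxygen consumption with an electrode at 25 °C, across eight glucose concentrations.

Spare staples inflating the absorbance would be the standard worry, but your gel removes them. Even an accurate count of compartments, however, says little about their output. Some may be vacant, and an enzyme indoors may work at a different pace. By borrowing the free conjugate's dose, you risk oxygen traces lost in electrode drift, or too steep to fit, with the whole batch already diluted.

My grounds come from horseradish peroxidase, so treat this as something to check for your oxidase. Per origami, open tubes at pH 5 can be fivefold or more below free peroxidase conjugate, yet well-loaded closed cages at pH 7.5 can reach 9–10 times free turnover. The labs' setups differ, and the deciding factor is unknown.

Keep the stock concentrated for now. In your own electrode buffer, at one glucose concentration, compare 2 nM free conjugate with boxes from 0.2 nM up to 80 nM, as material allows. Subtract the enzyme-free drift, and find the boxes' initial rate per mole relative to the conjugate's. Make the aliquots to give 2 nM divided by that value.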